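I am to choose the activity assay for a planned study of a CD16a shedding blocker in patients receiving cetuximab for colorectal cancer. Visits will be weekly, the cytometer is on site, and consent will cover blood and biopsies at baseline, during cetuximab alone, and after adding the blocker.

Whatever I stain, I'll be attributing disappearance to a single cause. With several ways out, a low count can't identify which was taken. Bacteria that escape macrophages into antibiotic-laden medium, for example, get scored as killed by the macrophages.

CD16a can be internalised as well as cut off, and its synthesis can drop. In humanised mice, tumour NK cells and macrophages can lose it under effective combination therapy, probably through such alternatives. I suspect biopsies could similarly suggest failure.

I'll propose blood NK cells, since in those mice the blocker prevents their cetuximab-induced loss. Patients may differ, so I'll stain fresh blood with a non-competing clone, checking first for a fall on cetuximab and then for recovery. If that's ambiguous, PMA-stimulated NK cells should retain more CD16a and release less with the blocker.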